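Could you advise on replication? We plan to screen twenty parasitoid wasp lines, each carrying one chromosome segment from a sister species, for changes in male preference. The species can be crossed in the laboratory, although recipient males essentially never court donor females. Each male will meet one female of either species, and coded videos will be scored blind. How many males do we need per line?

Observer bias is the usual concern, but your blind scoring covers it. What affects the numbers is that you start from total refusal. When a response has strength to spare, much can be removed without visible change. Yeast, for instance, have so much of the carrier Pex7 that a transport mutant delivers proteins to peroxisomes normally until the carrier is made scarce.

I suspect your males have aversion to spare, so a relevant segment could score zero at any affordable sample size.

Pilot F1 hybrid females first. They should carry the donor cue and be courted sometimes, though clearly disfavoured, with donor males reversing the ranking. If so, divide each line between F1 and recipient females, and compare the targets within lines, since segments may depress courtship generally. Calculate power from the pilot rates. Comparable fly screens need roughly 80 males per target per line.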